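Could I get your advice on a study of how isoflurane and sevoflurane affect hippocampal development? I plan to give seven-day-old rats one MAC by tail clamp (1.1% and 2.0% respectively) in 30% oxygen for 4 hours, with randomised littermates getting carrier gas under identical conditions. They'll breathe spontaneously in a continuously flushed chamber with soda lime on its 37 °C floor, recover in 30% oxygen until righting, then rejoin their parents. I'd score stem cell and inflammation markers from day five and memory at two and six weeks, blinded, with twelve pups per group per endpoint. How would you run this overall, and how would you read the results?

I picture a pup leaving the nest, losing consciousness and breathing more slowly for four hours without milk. My main question is whether its hippocampus experiences just the drug, or also hypoxia, acidosis and poor perfusion. Flushing and soda lime prevent rebreathing, but cannot make a pup ventilate, and carrier gas controls won't share any respiratory depression.

To explain lasting injury, though, that disturbance would probably need to be substantial and sustained, as it can be under deep anaesthesia. Your concentrations are light for this age, when MAC is generally well above adult values, so I'd recheck the tail clamp calibration before calling them one MAC or equipotent. With warmth and 30% oxygen, I expect a pink, adequately perfused pup with at most modest carbon dioxide retention, which is unlikely to drive the result.

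The pup also gets hungry and misses its mother, but so do its control littermates. Waking should add only minutes to that separation, and oxygen covers the recovery. Days later, any blood gas changes will be long gone, as may the initial cell death and cytokine surge. Your markers will therefore describe what persists.

I'd run it essentially as planned, balancing litter and sex, monitoring chamber concentrations and body temperature, and keeping pups off the soda lime, which should be fresh and moist to limit anaesthetic breakdown. I'd measure blood gases and glucose in a few extra pups at the end of exposure, before they wake, expecting little difference from controls. Barring a marked disturbance there, I'd read reduced progenitor proliferation, increased inflammation and poorer memory as effects of that anaesthetic at that concentration, without assuming the marker changes caused the memory deficit. Normal results would mean no detectable lasting effect, while leaving transient injury open.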